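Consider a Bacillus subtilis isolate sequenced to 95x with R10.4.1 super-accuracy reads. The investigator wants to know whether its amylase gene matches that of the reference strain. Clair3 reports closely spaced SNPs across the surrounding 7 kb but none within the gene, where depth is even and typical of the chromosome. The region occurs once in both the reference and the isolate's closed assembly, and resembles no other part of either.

An absence of calls can mislead when a gene lies in a long, variant-dense repeat. Reads from different copies then mingle, weakening true alleles enough for the caller to overlook them. This region, however, occurs only once in each genome, so there is no second locus to supply or attract misplaced reads. Closely spaced variants alone are usually handled well by Clair3. The ordinary interpretation therefore applies. After the routine check for filtered calls and coverage gaps, report that the amylase gene matches the reference, and list the neighbouring SNPs as called.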